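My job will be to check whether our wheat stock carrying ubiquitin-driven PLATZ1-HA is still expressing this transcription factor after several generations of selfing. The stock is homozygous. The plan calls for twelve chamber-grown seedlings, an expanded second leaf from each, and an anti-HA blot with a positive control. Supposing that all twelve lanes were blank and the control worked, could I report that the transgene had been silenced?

The obvious worry is that the insert has segregated away, but the stock is homozygous.

What bothers me more is that I would be inferring that supply has stopped from a single look at what remains. Any pool is set by its outflow as well as its inflow. Immunologists meet this when counting macrophages in an inflamed mouse abdomen: poorly migrating cells can reach normal numbers, possibly because they both arrive and leave slowly. The count alone cannot give either rate.

My inflow is PLATZ1-HA synthesis, and my outflow is its breakdown. In expanded leaves this protein can stay below detection despite plenty of transcript, probably because proteasomes keep clearing it. A fully active stock could thus give twelve blanks, and I would write off good seed as silenced.

So I couldn't make that report, and I'll change the sampling. PLATZ1-HA builds up where the native gene is most active, which means dissecting apices with their unelongated nodes at about four leaves. I'll run nontransgenic apices alongside and look for 32 kDa. A specific band would rule out complete silencing in that plant.

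I'll also measure leaf transcript. If RNA is present without protein, I'll prepare leaf protoplasts from this stock, split them between 50 µM MG132 and DMSO, and sample at zero, two and four hours. If proteasomes are hiding continued production, a band should emerge only with the inhibitor.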